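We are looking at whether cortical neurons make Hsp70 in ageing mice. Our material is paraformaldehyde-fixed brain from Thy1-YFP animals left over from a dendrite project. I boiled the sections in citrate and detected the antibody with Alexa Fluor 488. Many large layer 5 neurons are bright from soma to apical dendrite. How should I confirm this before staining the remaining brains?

Those neurons carry YFP, which might explain their entire glow. In fish retina, boiling can eliminate GFP yet spare YFP and DsRed, which also tolerate lithium borohydride. Reports elsewhere conflict, and mouse brain needs its own check.

At your usual exposure, compare an antibody-free section before and after boiling with a boiled non-transgenic littermate section. Use green for Hsp70 only if the treated sections match. Otherwise, switch to a 647 secondary, and believe the neuronal labelling only if it disappears from Thy1-YFP tissue when you leave out the primary.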